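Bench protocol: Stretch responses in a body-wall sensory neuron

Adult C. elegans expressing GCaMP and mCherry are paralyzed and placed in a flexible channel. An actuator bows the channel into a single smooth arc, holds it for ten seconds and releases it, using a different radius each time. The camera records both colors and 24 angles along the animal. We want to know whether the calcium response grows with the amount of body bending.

1. Use summed absolute angles as the bending measure. That sum can mislead in crawling worms, where undulation and turning offset each other. These paralyzed animals take one imposed arc, so there are no competing modes to separate.

2. Average the sum over each hold, because the worm may bend less than the channel. Note which side is stretched, since the cell may respond to only one.

3. Plot the change in GCaMP/mCherry ratio against bending for each animal. The ratio reduces movement artifacts, and separate curves show whether the relationship repeats.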